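Organoid assays are meant to tell us how many mammary cells are progenitors. I've been reading why inspection alone falls short: some founders leave clones too tiny to notice. Only replating the apparently empty wells, and seeing colonies grow, brings those founders into the tally.

My other reading concerned proton currents in small immune cells from tumours. Electrical leak distorts the voltage at which such tiny currents reverse, so standard acceptance criteria would probably reject good recordings. Testing their pH response identifies them instead. Both fields have criteria suited to their most conspicuous specimens.

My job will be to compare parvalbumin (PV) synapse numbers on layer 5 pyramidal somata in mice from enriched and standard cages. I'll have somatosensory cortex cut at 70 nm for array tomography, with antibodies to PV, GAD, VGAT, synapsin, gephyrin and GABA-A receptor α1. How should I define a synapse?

Whatever I make compulsory will erase the real cases that have least of it. Gephyrin, the customary choice, would be my visible organoid or textbook current, and small synapses would be my overlooked clones. If housing changed only gephyrin content, I could wrongly report a change in synapse number.

Roughly 20–35% of verified inhibitory synapses on these somata can show no gephyrin, although the literature is mixed and I must measure that fraction myself. I can't regrow a synapse as one replates a clone, so independent markers must establish identity. For each PV bouton, I'll require GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent α1 on at least one. Only then will I score gephyrin, reporting its frequency separately by cell and animal.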